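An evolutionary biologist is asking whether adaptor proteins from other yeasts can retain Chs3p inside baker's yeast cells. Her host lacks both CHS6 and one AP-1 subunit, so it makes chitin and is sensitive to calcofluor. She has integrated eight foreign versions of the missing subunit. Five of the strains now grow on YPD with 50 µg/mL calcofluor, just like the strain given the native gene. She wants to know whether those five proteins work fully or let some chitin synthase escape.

Start from what a colony reports. Escaped Chs3p makes chitin, calcofluor binds that chitin, and growth slows once the resulting damage exceeds what the cell tolerates. Two consequences follow.

First, a leaky adaptor may add too little chitin to cross that threshold on YPD, so resistance does not establish full function. Second, tolerance itself can vary among strains with impaired trafficking. At 100 µg/mL on YPD, a strain may fail without having any extra chitin.

The useful change is therefore one that enlarges the chitin signal at a moderate dose, and synthetic complete medium reportedly increases chitin production. To 900 mL of sterile, cooled synthetic complete agar, made with ingredients for one liter, add 100 mL of 0.7 M potassium phosphate, pH 7.0, to keep the dye dissolved. Then add calcofluor to 50 µg/mL. Spot tenfold dilutions with and without dye, and read after two and three days at 30°C. Reproducible, dye-dependent inhibition relative to the native-gene strain suggests leakage.

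This extends sparse evidence to a new use. Confirm that the plates inhibit chs6Δ apl6Δ but spare chs6Δ apl1Δ, and measure chitin before calling a protein leaky.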